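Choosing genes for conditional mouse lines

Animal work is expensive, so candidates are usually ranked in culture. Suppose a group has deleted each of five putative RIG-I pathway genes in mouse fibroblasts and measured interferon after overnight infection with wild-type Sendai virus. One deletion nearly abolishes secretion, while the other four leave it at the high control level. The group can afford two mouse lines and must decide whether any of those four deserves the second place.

The four cannot yet be ranked, because wild-type Sendai can elicit normal interferon from cells missing a real contributor. How often this happens is unknown, so retest them before committing animals. Run the wild-type virus beside established C- or V-deficient strains at matched dose and time, adding Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Alongside interferon and IRF3 dimers, measure IL-6 and IκBα transcripts for NF-κB, and early non-α4 IFNα transcripts for IRF7. Favour a gene whose loss impairs responses to several stimuli and whose restoration repairs them.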